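A processing step that loses the material carrying an effect can make the effect seem absent. Small batches of extracellular vesicles loaded with a fluorescent oligonucleotide illustrate this. Pelleting them to remove free cargo can wipe out their signal, probably through poor vesicle recovery, so that a functioning carrier appears useless.

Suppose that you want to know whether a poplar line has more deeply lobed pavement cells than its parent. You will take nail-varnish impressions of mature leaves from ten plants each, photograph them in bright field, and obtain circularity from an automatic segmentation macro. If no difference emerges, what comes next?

Between photograph and spreadsheet lies a step with unmeasured recovery, and uneven recovery changes averages. The macro corresponds to the spin, and intricate cells may be its lost cargo. Automated analysis of stained Arabidopsis can mask increased lobing, probably by missing large, highly lobed cells. If poplar impressions behave likewise, you would wrongly equate the line with its parent.

Vesicle cleanup can simply be omitted, whereas segmentation needs a substitute. Test the suspicion on independently selected cells before accepting the null result.

1. Overlay the macro's outlines and count missed or split cells in each genotype.
2. On coded images, trace every complete, in-focus cell touching a diagonal. Start with 60–100 per genotype per replicate.
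3. Within that sample, compare the area and circularity of cells the macro found and missed.
4. Estimate the genotype difference both ways, using plants as replicates. Report the traced result if detection varies with shape or the estimates conflict.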